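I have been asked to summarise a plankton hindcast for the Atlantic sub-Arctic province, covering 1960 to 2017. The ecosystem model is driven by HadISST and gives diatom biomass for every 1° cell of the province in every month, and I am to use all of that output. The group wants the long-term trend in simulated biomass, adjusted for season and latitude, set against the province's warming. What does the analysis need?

This province and period make me think of the Continuous Plankton Recorder. In those ship records, temperatures at the sampled locations can stay level or decline while the province warms, despite adjustment for latitude and month. Shifting routes and uneven coverage of warm and cool decades are both candidate explanations.

Any such mismatch needs the sampled cell-months to be a subset of the region's, though. I have biomass for every cell in every month. The temperatures matching my biological values are the full provincial grid, so a fit to one would be a fit to the other. Whatever produces the gap in the ship data has no room to act here.

The usual analysis is therefore right. I will regress temperature on a month effect, centred latitude and years since 1960, and take the year coefficient as the warming rate. I will fit simulated diatom biomass with the same terms over the same grid. My summary will give both slopes with their 95% intervals and interpret the simulated trend directly against province-wide warming.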